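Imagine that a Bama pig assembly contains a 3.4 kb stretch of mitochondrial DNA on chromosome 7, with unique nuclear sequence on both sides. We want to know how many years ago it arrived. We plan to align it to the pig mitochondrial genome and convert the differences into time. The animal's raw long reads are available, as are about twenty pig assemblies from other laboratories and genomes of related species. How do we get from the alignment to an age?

An insertion starts as a copy of mitochondrial DNA. The two sequences then change separately, at rates Vnuc and Vmt, so after t years their distance is K = (Vmt + Vnuc)t. All inherited copies share one t and should give similar distances.

What you measure, however, is an assembled sequence. In some pig assemblies, certain insertions are about 2% diverged, against about 10% in most assemblies. Since t scales with K, those copies look roughly five times younger. Overwriting with true mitochondrial sequence during assembly or error correction is the likely, unproven explanation. One alignment cannot reveal the discrepancy, so establish the distance first.

1. Locate the insertion by its flanks in all the assemblies, covering different pipelines. Two or three are insufficient because outliers can agree.
2. Align every copy to one mitochondrial genome. If identities agree, as they usually do, proceed to dating.
3. If a copy is several percentage points higher, examine that animal's raw long reads running from unique flanks into the insertion. If their consensus is more diverged, try dating that first. If it matches, accept the sequence, but never date the event from that outlier alone. Without reads, prefer the widely shared lower identity.
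4. Bracket the age by which related species share the insertion.
5. Keep alignments longer than 150 bp, excluding the control region.
6. For insertions up to 10 million years old and above 80% identity, reconstruct the group's ancestral mitochondrial genome, of age T. Among sites where ancestral and modern bases differ, find the fraction f at which the insertion matches the modern base. That fraction of the change preceded insertion, so t = (1 − f)T.
7. Otherwise use t = K/(Vmt + Vnuc), with the Kimura distance, that segment's mitochondrial rate, and Vnuc of about 2.2 × 10⁻⁹ per site per year.

Computed pig ages often miss their brackets, so report both.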